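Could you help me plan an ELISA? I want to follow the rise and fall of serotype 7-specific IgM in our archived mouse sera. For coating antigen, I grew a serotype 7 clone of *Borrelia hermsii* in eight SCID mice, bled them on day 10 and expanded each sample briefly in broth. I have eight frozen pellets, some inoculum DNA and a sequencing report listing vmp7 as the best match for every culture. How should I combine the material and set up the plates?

Keep the pellets separate, because most probably contain several serotypes. Gene conversion changes the expressed vmp spontaneously, even without antibodies. Your plates could therefore count IgM against later variants as a response to serotype 7, and a best sequence match cannot exclude this.

1. Amplify the vmp expression locus from each pellet and the inoculum, and compare uncut and digested products. With complete digestion, extra bands or fragments totaling more than the amplicon suggest a mixture.
2. Open the traces and look for overlapping peaks. Settle doubtful cases by deep sequencing.
3. Combine only pellets that meet your purity requirement, and confirm the protein by immunoblot.
4. If too few qualify, repeat with an earlier harvest. Try day 3, but type serial pilot samples, since the evidence for undetectable switching that early comes from immunocompetent mice.
5. Titrate the accepted antigen against positive and preimmune sera, then use one lot throughout.

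How much these mixtures distort serology is unknown. Since your question demands strict specificity, consider coating with recombinant Vmp7 instead.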